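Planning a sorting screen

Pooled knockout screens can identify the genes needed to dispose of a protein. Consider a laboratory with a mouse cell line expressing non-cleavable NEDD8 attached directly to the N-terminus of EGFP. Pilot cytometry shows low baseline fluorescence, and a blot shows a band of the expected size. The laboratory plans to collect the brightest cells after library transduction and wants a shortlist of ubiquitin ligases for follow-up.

Rebuild the reporter before screening. The direct fusion emits little light in mammalian cells even when intact, so knockouts that stabilize it may never reach the sorting gate. Separate the domains with eight residues, which can recover fluorescence without sacrificing rapid degradation. Because support for this fix is narrow, validate it in the screening line. Apply 10 µM MLN7243 for two to three hours, then divide the increase in mean fluorescence by the increase in unsaturated band intensity. Proceed when this value approaches that of an established destabilized GFP blotted alongside.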